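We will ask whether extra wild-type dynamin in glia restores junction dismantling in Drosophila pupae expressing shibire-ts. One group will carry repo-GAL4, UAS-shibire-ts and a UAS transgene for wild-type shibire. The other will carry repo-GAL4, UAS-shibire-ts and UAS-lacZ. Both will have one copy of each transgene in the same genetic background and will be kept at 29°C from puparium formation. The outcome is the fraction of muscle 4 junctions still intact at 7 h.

The analysis will compare the two groups directly. Heterozygous repo-GAL4 leaves half or more of these junctions intact under these conditions even without an effector. That distorts comparisons between animals with the driver and UAS-only controls, which look nearly normal, and such designs need a driver-only cross. Our groups share the driver, background, temperature and number of UAS transgenes. Any driver effect is present on both sides and needs no subtraction.

1. We will set up both crosses together and rear them at 18°C on the same food. White pupae will move to 29°C on collection and be dissected 7 h later, with both genotypes represented in every session.

2. We will fix the number of animals, the definition of an intact junction and the rules for excluding damaged preparations before scoring begins.

3. Someone other than the scorer will code the images. Genotypes will remain hidden until all scores and exclusions are final.

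4. For each pupa, we will divide intact junctions by scorable junctions. The pupa will be the unit of analysis, because junctions within one animal are not independent.

5. We will calculate rescue as the mean fraction in the lacZ group minus the mean fraction in the wild-type dynamin group. A positive value indicates more dismantling with added dynamin.

6. We will obtain a 95% confidence interval by resampling whole animals within each group, and will plot every animal alongside the group means.

7. We will report the difference and its interval with no baseline adjustment. If the interval includes zero, we will state that rescue was not demonstrated. If it lies wholly above zero, we will conclude that wild-type dynamin improves dismantling relative to lacZ.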